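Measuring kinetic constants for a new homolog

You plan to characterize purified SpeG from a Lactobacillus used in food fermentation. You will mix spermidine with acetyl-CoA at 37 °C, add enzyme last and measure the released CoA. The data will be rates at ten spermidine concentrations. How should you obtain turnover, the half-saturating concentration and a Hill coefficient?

First split the enzyme, so that you can compare a portion pre-incubated with spermidine against one kept polyamine-free, under otherwise identical conditions.

A single assay may misrepresent the protein. Staphylococcus aureus SpeG shows over a thousandfold higher apparent efficiency, and less cooperativity, when pre-incubation is combined with detergent, cooling, less enzyme and more acetyl-CoA. Which change matters is unknown. Gains after pre-incubation are also reported for Bacillus thuringiensis SpeG, but are not established for yours.

Borrow the conditions that work for tag-cleaved, reductant-free staphylococcal enzyme. Freeze both portions at −80 °C at 100 µg/mL in 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100, one with 4 mM spermidine. Make 40× stocks, keeping 0.4 mM spermidine in the treated one. Dilute into the substrate series for about 2.5 nM final monomer, allowing for 10 µM carryover. Start with acetyl-CoA at 1 mM final and incubate for five minutes at 22 °C.

Confirm that product rises linearly, then compare Hill and Michaelis–Menten fits. Keep pre-incubation if the matched comparison supports it, and report the conditions and order of addition.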